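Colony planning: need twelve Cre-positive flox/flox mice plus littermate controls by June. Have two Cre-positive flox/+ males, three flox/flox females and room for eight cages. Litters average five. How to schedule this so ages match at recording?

I'll breed continuously and record rolling cohorts at a fixed age, say eight to ten weeks, since three females can't supply one batch. Assuming Cre is unlinked and both sexes are usable, a quarter of pups will be knockouts and a quarter Cre-negative flox/flox controls. Twelve litters should give 15 of each, with about an 85% chance of at least twelve knockouts.

I'll set up one trio and one pair now, leaving the males in for postpartum mating. That leaves six cages for weanlings and splitting the trio if required. Births around weeks 3, 7, 11 and 15 put recordings around weeks 11, 15, 19 and 23, so finishing by June with a spare round means starting by mid-November.

Genotyping by day 14 lets me wean only the mice I need. I'll record each knockout within a day or two of its littermate control, matching sex where possible and alternating the order.

If time is short, I'll get three more flox/flox females, saving about eight weeks, and record at five to six weeks if the biology allows, which also frees cages. Homegrown daughters won't deliver until about week 14, so they're mainly replacements. With fewer than six knockouts after two rounds, I'll commit to a fifth.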